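# Choosing water for simulations of folded RNA-protein complexes

In molecular dynamics simulations of folded RNA-protein complexes, pairing the polarizable water model O3P (OPC3-pol) with the ff19SB protein and OL3 RNA force fields makes the protein more mobile and disorganizes some proteins within hundreds of nanoseconds. Damage starts at long loops and termini. It also widens the spread in principal component space, so the usual reading of more motion as better sampling can reward an unraveling protein.

One possible cause is an imbalance between protein-water and protein-protein interactions. A protocol with brief equilibration, 4 fs steps and unrestrained metals could instead cause or amplify the damage. A compact, zinc-free complex can keep its fold in O3P for 500 ns, but what protects it isn't established. Neither is O3P's behavior with gentler settings or other force fields.

Fixed-charge water preserves protein structure better. Both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E keep overall folds for several hundred nanoseconds in complexes that O3P damages. Stability does not prove accuracy, and these setups, especially the second, can make complexes too compact.

Do not assume that OPC is safe, however. In microsecond runs it disrupts some intricate RNA folds, often after 500 ns, while simpler RNAs are little affected. In the ribosomal L1 stalk, it disrupts much of the protein-RNA interface even sooner than the RNA fold, with either ff14SB or ff19SB. SPC/E and nonpolarizable OPC3 largely preserve that interface and fold. How widely the interface loss extends to other complexes isn't established.

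In practice, do the following.

- Use fixed-charge water with matching ion parameters for production. With SPC/E or OPC, workable conditions are constant pressure, 310 K and 4 fs steps with hydrogen mass repartitioning.
- Before counting extra motion in OPC or O3P as sampling, compare native protein, interface and RNA tertiary contacts throughout against matched ff14SB/OL3 replicas in SPC/E. Treat repeated, lasting contact loss that is absent from the reference as probable damage, and view those regions directly.
- Watch structural metals, because unrestrained zinc often escapes in fixed-charge water too. If a metal leaves and you are not studying its release, try restraints first in a short run.

By default, choose fixed-charge water over O3P and monitor contacts to the end, because stability at 500 ns doesn't guarantee stability later. OPC is workable for complexes with simpler RNA, but should not be your only reference. For microsecond runs or RNA rich in 2′-OH tertiary contacts, start with ff14SB/OL3 in SPC/E, which may be safer.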